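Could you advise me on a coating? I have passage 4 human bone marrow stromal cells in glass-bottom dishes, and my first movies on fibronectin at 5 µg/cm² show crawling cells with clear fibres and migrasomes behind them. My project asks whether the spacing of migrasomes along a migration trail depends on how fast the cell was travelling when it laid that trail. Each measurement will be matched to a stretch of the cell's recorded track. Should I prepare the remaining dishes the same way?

Trails like yours arise when a crawling cell leaves retraction fibres anchored behind it and migrasomes swell along them. Fibronectin supports that crawling, so keep it at 5 µg/cm².

The choice would need rethinking if you wanted the largest total number of migrasomes per cell. Stromal cells also make them by pulling back their edges while staying in place, and poly-L-lysine can then give the better yield. However, every measurement in your project belongs to a travelled track. Extra migrasomes around stationary cells would give you no additional data.

Seed sparsely enough that trails stay separate, and record the cells during their first day on the glass. Calculate speed as path length divided by elapsed time for each stretch. At about 24 hours, fix with paraformaldehyde, stain with fluorescent wheat germ agglutinin and return to the same fields. Measure the distances between attached migrasomes, and confirm a subset with TSPAN4 staining. Relate spacing to speed in three independent experiments, using fibronectin throughout.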